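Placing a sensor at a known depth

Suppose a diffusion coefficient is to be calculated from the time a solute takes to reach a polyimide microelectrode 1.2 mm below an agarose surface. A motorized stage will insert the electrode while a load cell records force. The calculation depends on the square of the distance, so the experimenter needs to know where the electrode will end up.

Stage travel can overstate that distance. At such depths in agarose, blunt or thick polyimide tips can open conical cracks and fall short, with force reaching roughly ten times that of sharp, thin tips, which cut straight at nearly constant load. Dismissing the rise as shaft friction hides the depth error.

Choose a 20° tip, 25.4 µm thick. Since laboratories obtain different results, film the crack and record withdrawal. Sharpen the tip if cones form. If withdrawal needs substantial pull, or force climbs without cones, try lubricant and refilm. Calculate diffusion from the imaged depth.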